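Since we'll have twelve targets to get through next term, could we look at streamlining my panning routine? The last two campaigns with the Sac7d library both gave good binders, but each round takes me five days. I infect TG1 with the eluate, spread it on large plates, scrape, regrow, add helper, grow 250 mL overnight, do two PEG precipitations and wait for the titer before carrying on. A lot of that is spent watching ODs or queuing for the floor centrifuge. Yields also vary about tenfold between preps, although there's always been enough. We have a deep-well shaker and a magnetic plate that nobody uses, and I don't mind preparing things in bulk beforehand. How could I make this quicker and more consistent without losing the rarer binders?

I'd move all twelve targets to magnetic beads and deep-well liquid amplification, which should give you a round every one to two days. Beforehand, freeze single-use aliquots of library and titered helper, and biotinylate the targets.

Protect round one, when each binder may be present in only a few copies. Use at least 100 times the library diversity and about 100 nM target, wash gently, and infect with the whole eluate. I'd keep the large plates for this round only.

After that, infect 1 mL of log-phase TG1 per well for 30 minutes at 37°C, then grow for an hour with antibiotic and 2% glucose. Add about 10^10 helper, leave 45 minutes, spin, and resuspend in glucose-free medium with both antibiotics. Shake overnight at 30°C under a breathable seal. Pan directly with 100 to 200 µL of blocked, cleared supernatant, skipping PEG, and run spot titers alongside without waiting for them.

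Time one TG1 growth curve from frozen starter aliquots and you can then work by the clock, which should also even out yields. Pool duplicate wells, bank every output, and stop at about three rounds to preserve rarer clones.

Cross-contamination is the main new risk, so leave empty wells between targets and spin before unsealing. Pilot it now on a previous target, checking that its minor binders reappear.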